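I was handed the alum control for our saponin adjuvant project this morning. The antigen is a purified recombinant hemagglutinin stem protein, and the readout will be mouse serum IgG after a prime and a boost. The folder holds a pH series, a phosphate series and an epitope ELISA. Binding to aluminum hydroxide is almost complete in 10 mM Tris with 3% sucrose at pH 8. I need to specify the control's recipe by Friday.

Ordinarily I would keep the best-binding buffer, but adsorption does not rank potency, and nobody varied salt. At roughly 5 mM ionic strength, this recipe could weaken alum and exaggerate the saponin's advantage. I will start from 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, all final concentrations, then recheck binding and epitopes. IgG across three tenfold-spaced antigen doses, at constant aluminum, will decide the recipe. The salt effect has little direct evidence behind it, so I will carry the old buffer along to test it.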